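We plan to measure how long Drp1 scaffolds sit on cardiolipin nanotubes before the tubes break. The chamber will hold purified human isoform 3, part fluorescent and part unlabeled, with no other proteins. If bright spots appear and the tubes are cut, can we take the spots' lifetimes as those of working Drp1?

Light comes only from labeled molecules, whereas cutting could come from either population. Mixtures can therefore hide defects, which do occur: Alexa 488 maleimide on native cysteines essentially eliminates lipid-stimulated GTP hydrolysis, and GFP at either end impairs it.

To isolate the probe's contribution, omit unlabeled Drp1. Measure tube binding and the ratio S = GTPase rate with cardiolipin liposomes ÷ rate without. Labs get different results, so require binding and S clearly above 1 from your own preparation. Skip that maleimide, test C-terminal mEGFP, and, once it passes, image it 1:1 with unlabeled protein.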